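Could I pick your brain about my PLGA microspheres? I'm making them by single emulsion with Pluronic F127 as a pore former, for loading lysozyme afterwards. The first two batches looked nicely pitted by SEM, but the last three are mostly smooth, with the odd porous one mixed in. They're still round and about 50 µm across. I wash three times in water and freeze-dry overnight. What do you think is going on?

My best bet is that the pores are forming and then closing before you image them. Residual solvent, water and F127 all soften PLGA, so slight warming or a partial thaw in the freeze-dryer can smooth the surface while leaving the spheres round. Uneven drying would also explain the odd porous survivor. Allow at least four hours of stirring to remove solvent, wash in cold water, freeze a thin layer in liquid nitrogen, and dry for 24 to 48 hours without shelf heat.

The next possibility is that hardening conditions have drifted. If solvent leaves slowly, F127 escapes while the droplets can still heal over, whereas very fast removal can leave a dense skin. Compare batch volume, vessel, covering, hood airflow and temperature with your first two runs. The ratio of organic phase to water matters particularly, so restore that first.

Third, check what changed in the materials at batch three. Incompletely dissolved F127 or a stock that has separated gives droplets with different amounts of pore former, and a new PLGA lot or end group can change the water uptake. Make a fresh solution from the original lots, and check that it is clear just before emulsifying.

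To tell these apart, split your next batch after washing. Vacuum-dry a little on an SEM stub without heat, freeze-dry the rest as usual, and image both alongside an early batch. If only the freeze-dried sample is smooth, fix the drying. If both are smooth, look at hardening and materials. Cut some frozen spheres with a razor too, since a porous core means only the surface needs fixing.

If it stays erratic, switch to a double emulsion with 1 to 5% ammonium bicarbonate as the inner phase, which usually gives open pores. Either way, load the lysozyme cold, since warmth can seal the pores early. You can also load the washed spheres wet and freeze-dry just once.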